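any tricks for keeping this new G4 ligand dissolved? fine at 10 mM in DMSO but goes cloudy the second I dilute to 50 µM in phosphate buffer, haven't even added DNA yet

Most likely 50 µM is above its aqueous solubility, which is common for flat aromatic ligands. Try 5 to 10 µM, enough for many G4 assays. Make the intermediate dilutions in DMSO, then add each to room-temperature buffer while vortexing, aiming for 1 to 2% final DMSO with matched controls. This also avoids the local high concentrations that seed precipitation.

If the ligand is cationic, it could instead be forming a poorly soluble phosphate salt or salting out. Compare 50 µM in water, your phosphate buffer, and 10 mM Tris or cacodylate at the same pH with and without 100 mM KCl. Clouding only in phosphate means you should change buffer, while clouding with KCl calls for less salt, perhaps 10 to 20 mM if your quadruplex tolerates it. If only water stays clear and the ligand has basic amines, try pH 6 to 6.5 to keep them protonated.

If everything clouds, try 5% DMSO, or add small aliquots straight into the DNA, since binding can hold it in solution. DMSO obscures CD at shorter wavelengths, so keep it low for those runs.

Before trusting a clear solution, spin it for ten minutes at top speed and compare absorbance before and after. A drop means you still have particles and less dissolved ligand than you think.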